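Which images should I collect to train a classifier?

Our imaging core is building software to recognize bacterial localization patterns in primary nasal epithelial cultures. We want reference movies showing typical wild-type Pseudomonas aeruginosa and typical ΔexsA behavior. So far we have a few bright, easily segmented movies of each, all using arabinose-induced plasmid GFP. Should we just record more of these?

Change the wild-type label before recording more. Arabinose induction of that plasmid can curb type III secretion and cytoplasmic spread, so your software could learn mutant-like behavior as normal.

Film wild type using GFP under a type III secretion promoter, with no inducer. Continue inducing ΔexsA, since it cannot turn that promoter on. Train on spatial patterns with intensity normalized. Mark the wild-type set as showing only bacteria expressing the system, because silent vacuolar bacteria go undetected. The evidence is narrow, so pilot both wild-type labels in your nasal cultures.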